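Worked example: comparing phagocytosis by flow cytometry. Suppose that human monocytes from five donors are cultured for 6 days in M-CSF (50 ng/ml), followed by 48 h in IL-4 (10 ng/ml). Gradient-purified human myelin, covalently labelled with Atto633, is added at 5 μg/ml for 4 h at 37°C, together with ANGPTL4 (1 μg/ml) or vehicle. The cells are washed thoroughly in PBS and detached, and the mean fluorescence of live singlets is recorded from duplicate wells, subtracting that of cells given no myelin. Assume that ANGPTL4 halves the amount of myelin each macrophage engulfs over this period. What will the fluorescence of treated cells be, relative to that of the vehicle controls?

Flow cytometry records the total dye associated with each cell. Atto633 is covalently attached to the myelin, and its fluorescence is largely insensitive to pH, so it remains bright in acidic phagolysosomes. Over 4 h, most of the ingested label should stay in the cell even as digestion begins. Once autofluorescence is subtracted, the signal is therefore roughly proportional to the amount of myelin taken up.

The cytometer cannot distinguish engulfed myelin from myelin stuck to the surface, so we should consider whether this could hide the effect. It would have to make up a large share of the signal. However, these macrophages are strongly phagocytic and have had 4 h at 37°C to accumulate material, while thorough washing and detachment remove much of what remains outside. If surface myelin contributed, for illustration, a tenth of the control signal and were unchanged by treatment, the ratio would move only from 0.50 to 0.55.

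The treated cells will therefore show about half the background-subtracted fluorescence of the vehicle controls. For example, if cells without myelin read 100 units and vehicle controls read 2,100, treated cells should read about 1,100, giving corrected values of 1,000 and 2,000. Absolute brightness will vary between donors, so average the duplicate wells and calculate the ratio within each donor. The five ratios should cluster around 0.5.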